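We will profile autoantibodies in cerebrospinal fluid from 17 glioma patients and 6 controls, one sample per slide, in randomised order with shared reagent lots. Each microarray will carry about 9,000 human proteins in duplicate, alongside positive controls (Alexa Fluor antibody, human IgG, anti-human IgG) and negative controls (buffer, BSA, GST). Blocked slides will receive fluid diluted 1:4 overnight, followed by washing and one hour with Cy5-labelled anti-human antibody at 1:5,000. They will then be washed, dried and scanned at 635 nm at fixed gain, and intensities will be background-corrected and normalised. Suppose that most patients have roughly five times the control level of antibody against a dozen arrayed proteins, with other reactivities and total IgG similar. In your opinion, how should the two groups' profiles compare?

My first question is whether there is enough antibody to see. Cerebrospinal fluid holds roughly 20 to 40 µg/ml IgG, so a 1:4 dilution gives about 5 to 10 µg/ml. That resembles serum diluted one or two thousandfold, which is workable with overnight binding. A specificity making up 0.1% of that IgG would be around 50 pM, below typical nanomolar dissociation constants. Most antigen sites should therefore stay empty, and five times the antibody should give close to five times the binding. Even if the spots deplete the antibody locally, capture remains roughly proportional to its concentration.

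Could the secondary run out? Assuming a stock of 1 to 2 mg/ml, I get about 200 to 400 ng per ml, against probably nanograms of IgG retained on the washed slide. An hour may not bring it to equilibrium, but it should label a similar fraction on each slide. The brightest control spots might saturate the scanner, so I would keep any clipped ones out of the normalisation.

I also wonder about a slide staining or scanning poorly, which would dim its positive controls and protein spots together. To erase the effect, patient slides would have to be nearly fivefold dimmer as a group. With randomised order, shared lots and fixed gain, I would expect variation of roughly tens of percent, unrelated to diagnosis. Normalisation removes most of that, and a dozen changed proteins among 9,000 will barely influence the scaling.

I expect the two groups' profiles to overlap almost everywhere, with those dozen proteins standing out in both duplicate spots in most patients. Their corrected signals should be roughly fivefold above controls, somewhat less where they lie near background, while patients lacking those antibodies should resemble the controls.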